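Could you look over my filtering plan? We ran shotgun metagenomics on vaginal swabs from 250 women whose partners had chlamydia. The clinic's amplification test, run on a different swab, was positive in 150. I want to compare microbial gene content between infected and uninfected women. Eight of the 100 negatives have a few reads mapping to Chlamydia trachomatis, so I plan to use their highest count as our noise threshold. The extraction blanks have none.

Setting a noise threshold from test-negative samples is routine, but it assumes those women are uninfected. The clinic's better detection limit applies only to material on its own swab. With infection this common, most of your eight are probably infected.

The expected infected share of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], for prevalence p, clinical sensitivity Se and specificity Sp. With p = 0.60 and Sp near 1, sensitivities of 98% to 90% give 3% to 13%. Your 8% fits.

1. Verify that the reads map specifically to C. trachomatis and do not track heavily infected neighboring samples.
2. Run replicate, species-specific qPCR on separately extracted cervical specimens from all eight.
3. Include blanks and women negative by both methods. Evidence on confirmation rates is thin and comes from 16S data, and similar positivity in these controls would undermine yours.
4. Move confirmed women into the infected group, then compare gene content under both the corrected and original labels.

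Keep clinic-positive women classified as infected even without reads, because sequencing misses many infections.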